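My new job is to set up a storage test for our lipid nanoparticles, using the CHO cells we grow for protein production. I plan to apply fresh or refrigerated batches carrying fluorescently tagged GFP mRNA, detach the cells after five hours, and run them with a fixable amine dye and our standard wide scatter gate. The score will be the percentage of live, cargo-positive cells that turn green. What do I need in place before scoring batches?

First I must back-gate the cargo-positive, GFP-negative "live" cells onto scatter, alongside untreated cells, and see whether they sit at low forward scatter. In HeLa, these particles produce such a population within hours. Its cells have damaged membranes, nearly normal uptake and almost no early GFP, and eFluor 450 lets about half through. I can't assume CHO cells and our dye behave likewise, but if they do, a batch that damages more cells would score as less potent.

So I'll also split a treated sample between our dye and propidium iodide (PI) with Annexin V, the pairing that catches all those HeLa cells. Unfixed cells get 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V for 15–30 minutes in the dark at room temperature, then 400 µL of buffer and no wash. Colour clashes will require parallel wells with unlabelled particles and non-fluorescent cargo.

If there is no extra population and the stains agree, our template stays. Otherwise I'll provisionally score stain-negative cells in the main cluster and list each batch's damaged percentage beside its score.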